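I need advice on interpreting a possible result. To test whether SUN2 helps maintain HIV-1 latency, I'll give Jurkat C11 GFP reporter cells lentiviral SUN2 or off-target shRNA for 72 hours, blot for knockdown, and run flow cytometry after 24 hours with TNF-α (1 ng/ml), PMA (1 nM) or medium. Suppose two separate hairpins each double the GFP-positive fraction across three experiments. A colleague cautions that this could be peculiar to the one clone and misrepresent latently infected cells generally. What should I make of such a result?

Let's separate whether SUN2 restrains the provirus in these cells from how widely that holds. Two independent hairpins, confirmed knockdown and a repeatable doubling give us good evidence on the first point, since unrelated hairpins are unlikely to share an off-target effect.

Could lentiviral delivery itself wake the reporter? It might a little, but the control hairpin goes through the same transduction. To explain our result, both SUN2 preparations would need to be consistently more stimulating than the control. With comparable doses and viability, and vectors that do not themselves express GFP, that is unlikely.

Now we come to your colleague's point. C11 gives us one integration context in a dividing leukaemic line. SUN2 sits in the inner nuclear membrane and associates with lamins, so its influence could depend on where a provirus lies, and resting primary cells have additional blocks to transcription. The effect could well be smaller or absent elsewhere. However, that would limit its reach without making it false in C11. Because knockdown and control cells share the same clone, the integration site cannot by itself create the difference between them, and nothing described suggests that C11 is especially misleading.

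We should also read the three conditions separately. A doubling in medium alone, clearly above the gating background, means that SUN2 helps keep the provirus silent at baseline. A doubling only with TNF-α or PMA means that it restrains induced reactivation.

So we can take the result as sound evidence that SUN2 contributes to maintaining latency or limiting reactivation in C11 cells, and report it in those terms. Your colleague has identified the next question, which this experiment cannot settle. To extend the claim, we would repeat the knockdown in clones with different integration sites or a polyclonal latent population, and then in primary CD4 T cells.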